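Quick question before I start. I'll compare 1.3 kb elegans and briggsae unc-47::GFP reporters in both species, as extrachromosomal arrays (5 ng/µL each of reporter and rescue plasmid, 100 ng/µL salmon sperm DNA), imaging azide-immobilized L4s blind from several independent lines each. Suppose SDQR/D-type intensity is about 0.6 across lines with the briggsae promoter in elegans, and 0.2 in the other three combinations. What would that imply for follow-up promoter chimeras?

A reporter reads out how a promoter works with the host's transcription factors, so your four combinations separate promoter effects, host effects and their interaction. Arrays vary in copy number and are mosaic, but a threefold difference that holds across independent lines, scored blind, is hard to blame on that.

The briggsae promoter isn't simply stronger, since it gives 0.2 at home. Nor does elegans boost everything, since its own promoter also gives 0.2. That points to a cis-by-trans interaction, consistent with promoter and host having coevolved to keep the same native output.

So I'd map in elegans, where you have the contrast. Start with reciprocal swaps of the proximal and distal portions, joined within conserved sequence, and run both parental promoters alongside. Look for a briggsae segment that raises the elegans promoter toward 0.6 and whose replacement drops the briggsae promoter toward 0.2. Intermediate values would suggest several contributing regions. Then put the informative chimeras into briggsae, where they should stay near 0.2 if the effect is host-specific.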